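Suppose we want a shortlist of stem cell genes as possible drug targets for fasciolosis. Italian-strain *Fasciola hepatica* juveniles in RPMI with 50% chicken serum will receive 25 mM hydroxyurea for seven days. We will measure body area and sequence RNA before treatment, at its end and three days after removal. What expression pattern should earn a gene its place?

A hasty shortlist, demanding a fall and rebound, risks excluding real targets. A transcript's abundance reflects how many cells express it and how strongly, so predicting a rebound presumes that the stem cells recover. Area reflects cell size as well as number, so it cannot establish that. Here area rises after washout while EdU-labelled nuclei stay sparse. It follows that rebound is a fair requirement only where labelling and the markers *nanos* and *ago-2* both return. Lacking that, shortlist genes expressed more with serum than without, and confirm them in situ against a 24-hour EdU pulse.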